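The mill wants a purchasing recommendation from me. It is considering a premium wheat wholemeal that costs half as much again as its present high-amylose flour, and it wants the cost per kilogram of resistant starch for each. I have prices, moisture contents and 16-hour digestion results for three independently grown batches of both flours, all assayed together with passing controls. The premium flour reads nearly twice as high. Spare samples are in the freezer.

The arithmetic is easy: cost per kilogram of resistant starch equals price per kilogram of dry flour divided by its resistant starch fraction. At equal moisture, the premium pays only if the ratio between flours exceeds 1.5.

So everything rests on that ratio, and I have it from just one pancreatic α-amylase lot. Another lot can halve or double a wholemeal's reading with little movement in kit controls or isolated starch. Running the flours together does not protect me, since one may shift much more than the other. The advantage could almost disappear.

I will identify the original lot, obtain a different one, and assay all six samples with both over several runs. Milling and other reagents will stay fixed, and our normal and high-amylose reference wholemeals will go in each time. Then I will calculate the ratio, its confidence interval and the costs for each lot.

If both support paying extra, I will recommend it. Otherwise I will show both costings and call the saving unproven. Too little is known to say which lot is accurate.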